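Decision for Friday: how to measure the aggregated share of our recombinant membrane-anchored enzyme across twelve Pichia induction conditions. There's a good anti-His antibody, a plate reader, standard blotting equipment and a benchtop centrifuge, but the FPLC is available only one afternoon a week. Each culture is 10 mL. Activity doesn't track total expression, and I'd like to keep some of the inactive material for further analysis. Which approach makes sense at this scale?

I'd use detergent extraction and centrifugation, followed by a quantitative anti-His western of the soluble and pellet fractions. This handles all twelve conditions in parallel and leaves you the insoluble material. Detergent is essential because correctly folded enzyme will otherwise pellet with its membranes.

Harvest equal biomass, say 50 OD600 units, and bead-beat cold in 0.5 mL of 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol and protease inhibitors. Clear unbroken cells at 500 g for five minutes, since harder spins lose aggregates. Save some total lysate and a separate 100 µL for membranes, add 1% DDM to the rest, rotate for an hour at 4 °C, and spin at 16,000 to 20,000 g for 30 minutes. Wash the pellet once without detergent and resuspend it in the original volume. First compare two or three detergents on your most active culture, because poor extraction looks like aggregation.

Load equal proportions of total, supernatant and pellet, warmed in reducing SDS sample buffer at 37 °C, with a shared dilution series on each blot. The insoluble share is pellet divided by pellet plus supernatant, and their sum should roughly match the total. Dot blots are quicker for repeats, once you have a clean western and a blank empty-vector control.

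Assay the totals and supernatants on the plate reader too. If activity follows soluble enzyme, aggregation probably explains your mismatch. If it doesn't, suspect misfolded enzyme or small aggregates, which a benchtop spin misses. Use the FPLC afternoon for size exclusion of three or four contrasting extracts in detergent, dot blotting the fractions to find enzyme in the void volume.

Snap-freeze half of each pellet before adding SDS, and store it at −80 °C with the spare supernatant, as either could hold your inactive material. Also spin the detergent-free 100 µL at 16,000 g for 45 minutes and freeze those membranes. Triton, and possibly DDM, can make membrane-anchored aggregates larger and harder to dissolve. For 2D gels, dissolve the untreated membranes directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and check recovery by blotting.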